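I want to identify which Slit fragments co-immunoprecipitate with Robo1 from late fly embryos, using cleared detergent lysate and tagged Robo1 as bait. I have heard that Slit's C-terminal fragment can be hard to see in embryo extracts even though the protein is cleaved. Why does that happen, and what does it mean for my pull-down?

The cause is unsettled. Some embryo extracts rarely show Slit-C, while other labs see it easily. Tight binding to extracellular matrix is one proposal, and a missing band does not prove degradation.

Test your input first. Blot it with antibodies to each end of Slit, searching around both 40 and 80 kDa for Slit-C. Slit-N confirms cleavage, but if Slit-C is undetectable going in, a blank eluate cannot rule out binding. Compare the pull-down with an untagged control, and call a fragment negative for Robo1 association only if you can see it in the input.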